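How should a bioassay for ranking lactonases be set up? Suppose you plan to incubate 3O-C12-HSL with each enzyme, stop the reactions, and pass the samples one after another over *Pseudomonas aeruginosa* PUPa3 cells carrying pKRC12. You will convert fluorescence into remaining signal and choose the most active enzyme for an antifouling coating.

Darkness can falsely suggest complete digestion. PUPa3 gets no detectable LasR activity from the plasmid's Plac-lasR cassette, so a lasR-deleted sensor makes every enzyme look excellent. Brightness can mislead too, because GFP(ASV) fluorescence persists for hours and carries over into the next sample's reading. Reporter performance is not uniform across laboratories, so validate yours as follows.

1. Use a ΔlasI host that retains chromosomal lasR. Accept a lasr-deleted sensor only after it responds to signal above a solvent control.
2. Run log-spaced standards from about 1 nM to at least 10 µM in the stopped reaction buffer, diluted into medium just as the samples will be. Record fluorescence and growth for at least six hours.
3. Confirm the plateau, add standards near the midpoint, and dilute samples onto the rising part of the curve.
4. Before reusing cells, wash out low and high standards and measure the time to baseline. Don't calculate this wait from GFP's half-life.

If the wait is impractical, give every digest fresh cells. Rank the enzymes by remaining signal, corrected for dilution.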